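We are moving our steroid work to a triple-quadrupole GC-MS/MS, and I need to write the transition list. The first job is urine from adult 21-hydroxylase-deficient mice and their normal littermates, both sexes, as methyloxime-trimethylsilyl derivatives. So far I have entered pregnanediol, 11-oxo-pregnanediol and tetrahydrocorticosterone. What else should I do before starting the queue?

Add tetrahydroprogesterone with three further hydroxyls, tentatively 6, 11 and 16, which rises in mutants of both sexes. Mice hydroxylate progesterone metabolites beyond what human pathways suggest, so your list would miss it.

First compare same-sex mutants and controls in full-scan mode, looking for the calculated ions at m/z 683, 652 and 562. Tetrahydrocortisol shares these, so check retention index and the full spectrum. Then build transitions from measured product ions.

Interpret tetrahydrocorticosterone only in females, as you should expect none detectable even in normal males.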